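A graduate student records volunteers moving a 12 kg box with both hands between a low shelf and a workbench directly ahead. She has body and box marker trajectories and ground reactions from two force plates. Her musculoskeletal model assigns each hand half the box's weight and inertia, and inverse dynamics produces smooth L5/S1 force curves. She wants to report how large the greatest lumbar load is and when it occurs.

**1. Which parts of her curves are least trustworthy, and why?**

The first and last quarters of handling are the weakest. Her model gives each hand F = −(m/2)(a − g), where m is box mass, a its acceleration and g the gravity vector. This puts the full weight in the hands while the shelf or bench still carries some. Spinal load tends to peak near these transfers, so modelled peaks can be up to about a quarter too high, arriving early at pickup and late at placement. Welding a box model to the hands does not help.

**2. How should she check the existing recordings?**

She should locate pickup and placement from the box's vertical trajectory, remembering that first movement need not mean full hand support. She then divides each handling phase into quarters and extracts the early and late peaks separately.

Next, using the measured ground reactions, she inspects the vertical pelvis residual, the artificial force that balances the model. Its peak should stay below 5% of the peak net external force, and its root-mean-square (RMS) below 5% of that force's RMS. The peak matters most, because a whole-phase average can pass despite a brief, large error. Wherever the residual spikes, she should distrust the spinal load.

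**3. What can she report, and what would settle her question?**

She can report mid-phase loads with more confidence, but not as the task maximum. Unverified transfer peaks should be described as uncertain in size and timing, and more likely high than low.

To establish the maximum or compare it with injury limits, she needs six-axis load cells in the handles, recorded together with ground reactions. She should use the box markers to transform forces, moments and application points into laboratory coordinates, then apply them throughout the cycle without also adding the box's mass. Evidence is limited and results differ between labs, so she should compare both calculations on her own task instead of subtracting a fixed percentage.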